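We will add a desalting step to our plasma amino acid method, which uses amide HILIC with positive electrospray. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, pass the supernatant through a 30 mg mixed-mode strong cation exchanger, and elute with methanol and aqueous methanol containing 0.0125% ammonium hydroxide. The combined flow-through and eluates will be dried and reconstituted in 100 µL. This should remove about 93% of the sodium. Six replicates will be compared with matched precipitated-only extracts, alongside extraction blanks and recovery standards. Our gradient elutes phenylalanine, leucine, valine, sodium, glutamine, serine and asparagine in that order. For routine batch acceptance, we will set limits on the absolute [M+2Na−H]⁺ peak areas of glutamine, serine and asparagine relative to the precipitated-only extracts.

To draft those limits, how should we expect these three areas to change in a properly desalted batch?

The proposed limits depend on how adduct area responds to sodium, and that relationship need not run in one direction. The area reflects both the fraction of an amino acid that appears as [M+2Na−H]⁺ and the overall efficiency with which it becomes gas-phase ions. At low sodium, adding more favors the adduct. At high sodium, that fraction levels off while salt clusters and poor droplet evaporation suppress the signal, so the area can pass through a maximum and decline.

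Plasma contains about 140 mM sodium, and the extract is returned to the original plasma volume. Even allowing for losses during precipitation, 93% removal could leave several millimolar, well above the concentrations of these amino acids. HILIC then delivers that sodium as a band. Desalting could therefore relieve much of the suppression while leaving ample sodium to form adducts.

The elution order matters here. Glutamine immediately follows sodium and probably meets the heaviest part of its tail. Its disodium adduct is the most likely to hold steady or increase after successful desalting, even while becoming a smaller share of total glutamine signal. Do serine and asparagine elute late enough to escape that suppression? I would not count on it. The sodium in untreated plasma is likely to overload the column and trail well beyond its apex. Both are also small, very polar molecules that compete poorly for the droplet surface, so even the tail could suppress them strongly. They are less abundant than glutamine and need little residual sodium to form adducts. The same balance therefore probably applies to all three, with more gained in ionization efficiency than lost in adduct fraction. A fall is more plausible for phenylalanine and leucine, which are less polar and elute earlier.

I would draft the limits expecting glutamine, serine and asparagine areas to rise relative to the precipitated-only extracts. Requiring a decrease would risk failing properly desalted batches. The magnitude has to be measured, so derive separate ranges from the six replicates, using the recovery standards to exclude cartridge losses and the sodium cluster signal to verify removal.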